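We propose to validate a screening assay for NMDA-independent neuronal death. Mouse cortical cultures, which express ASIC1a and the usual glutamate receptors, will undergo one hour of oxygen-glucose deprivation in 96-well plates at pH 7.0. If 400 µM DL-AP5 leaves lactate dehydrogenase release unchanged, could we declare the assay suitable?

Your validation equates a treatment with removal of one target. When a treatment reaches something else that affects the outcome, the two effects are reported as one. Clodronate liposomes meant for abdominal macrophages, for instance, also kill liver macrophages, whose loss goes uncredited.

Here the bystander is the acid-sensing channel ASIC1a. Near pH 7.0, the L-isomer in your racemate potentiates it, as glutamate does. That could plausibly hide protection, leaving you screening against an injury that involves NMDA receptors after all.

Please substitute 50 µM D-AP5. Because even clean blockers can raise glutamate during deprivation and aggravate ASIC-dependent death, also assay the medium for glutamate and repeat the vehicle comparison in 100 ng/mL psalmotoxin-1. Withhold the label "NMDA-independent" if D-AP5 protects once ASIC1a is inhibited.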